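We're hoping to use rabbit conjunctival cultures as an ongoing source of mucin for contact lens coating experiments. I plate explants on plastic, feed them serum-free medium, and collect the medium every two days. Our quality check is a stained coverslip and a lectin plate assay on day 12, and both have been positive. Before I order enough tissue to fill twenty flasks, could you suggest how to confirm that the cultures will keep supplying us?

What catches my eye is that both checks come from a single late day, and both detect mucin that could have been made in the rabbit. Human outgrowths can stay positive in these ways after MUC5AC transcription has become undetectable. The evidence is limited and may not carry over to rabbits, so run a small batch first.

Split each animal's tissue, freezing isolated epithelium immediately and culturing the rest. Take outgrowths, without their explants, at the end of weeks one and two.

Your most informative result will be how much MUC5AC mRNA is left compared with the frozen starting material. Use rabbit-specific primers and reference genes that you have confirmed are unaffected by culture. Alongside this, blot equal protein loads with an antibody that recognizes rabbit MUC5AC and watch the very large smear near the top. Small bands are no reassurance.

Extend the lectin assay to cell extracts, keep your two-day collections, and scale both readings to cell protein. Plot them separately, because their ratio can look healthy while both dwindle.

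Scale up if the RNA, large protein, reserves and output all persist. If the RNA goes, you are probably draining a finite stock.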